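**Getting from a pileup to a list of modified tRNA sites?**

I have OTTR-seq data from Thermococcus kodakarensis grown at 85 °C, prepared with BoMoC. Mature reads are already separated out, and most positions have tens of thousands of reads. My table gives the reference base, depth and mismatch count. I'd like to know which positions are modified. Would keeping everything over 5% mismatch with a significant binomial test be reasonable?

**Best answer**

That works as a starting point for A and U, but G and C need to clear 10%. Their background often runs past 5% without any apparent modification, and they make up most of your tRNAs. At your depth, the noisier ones will pass even a test tailored to their own base, because background also differs from site to site.

For each reference base, take the 75th percentile of its mismatch rates as t. With k mismatches in n reads, compute p = BetaCDF(t; k + 1, n − k + 1), then apply Benjamini–Hochberg. Among sites with adjusted p < 0.05, call **G/C above 10% and A/U above 5%** high-confidence. Put the other significant sites in a moderate-confidence table, which will mix noise with partial or weakly detected modifications.

The thresholds have no independently measured error rate, so inspect log-scale rates for each base. A scatter of unannotated G/C calls barely over the line suggests raising it. Also remove recurring shadows beside strong sites, remembering that neighbors such as m¹I57 and m¹A58 can both be real.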